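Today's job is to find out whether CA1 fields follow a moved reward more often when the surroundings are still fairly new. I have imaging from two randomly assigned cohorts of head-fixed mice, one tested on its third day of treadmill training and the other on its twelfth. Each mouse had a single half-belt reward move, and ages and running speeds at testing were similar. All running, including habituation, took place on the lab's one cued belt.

Place cells can keep a goal bias in an animal's second environment even after it becomes familiar, so comparing successive belts confuses novelty with order. That evidence is sparse and varies between labs, and if we add a belt I should check it with a retest after matched laps. Here, however, both cohorts know only one belt, so there is no order to untangle. I will calculate the goal-referenced, space-referenced and intermediate fractions per mouse, compare day three with day twelve as usual, and report any difference as an effect of training length.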